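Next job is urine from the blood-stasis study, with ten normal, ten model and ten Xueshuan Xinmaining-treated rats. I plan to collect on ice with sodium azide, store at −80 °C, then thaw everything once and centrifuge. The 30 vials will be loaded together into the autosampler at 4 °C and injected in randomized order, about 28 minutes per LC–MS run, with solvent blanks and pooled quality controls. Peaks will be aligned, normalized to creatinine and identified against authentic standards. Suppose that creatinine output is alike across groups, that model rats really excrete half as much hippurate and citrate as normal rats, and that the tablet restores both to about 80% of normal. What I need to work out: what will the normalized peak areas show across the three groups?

With the normal group set to 1.0, creatinine-normalized areas for both hippurate and citrate should be about 0.5 in model rats and about 0.8 in treated rats. Treated values will be roughly 1.6 times model values, recovering about 60% of the deficit.

Creatinine output is alike across groups, so dividing by it corrects for urine dilution and preserves the true excretion ratios. Each compound is compared with itself across groups, so differences in ionization between the two do not matter.

The last vial will wait about 14 hours, or somewhat longer with blanks and QCs. Could it lose enough to distort the pattern? Hippurate, citrate and creatinine are stable over that time at 4 °C, and the main route of loss, bacterial metabolism, is suppressed by cold, azide and centrifugation. Randomization also spreads any slight loss across all groups, and the pooled QCs would reveal a trend. I can load all 30 vials together as planned and expect normal highest, treated intermediate and model lowest.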